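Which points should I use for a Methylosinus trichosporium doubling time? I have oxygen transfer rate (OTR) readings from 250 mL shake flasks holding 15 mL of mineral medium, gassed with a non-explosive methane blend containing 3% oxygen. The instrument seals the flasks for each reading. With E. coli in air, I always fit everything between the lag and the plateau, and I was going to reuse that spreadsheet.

Best answer: Plot ln(OTR) against time and keep only the straight stretch, even if it ends hours before the plateau. Its slope is the growth rate μ, and the doubling time is ln(2)/μ.

Your spreadsheet works in air because the exponential usually ends in a sharp corner. At 3% oxygen, expect a long shoulder, and including it will make the doubling time too long. A given uptake now takes seven times as large a fraction of the headspace oxygen. The level drops whenever the flask is sealed and also sinks from cycle to cycle as the culture respires faster. Transfer therefore loses driving force just as the cells need more. This probably contributes to the rounding, although the evidence is narrow and the cells' oxygen affinity could play a part.

To check your window, remove its last few points and refit. If the slope keeps increasing, you are still in the shoulder. Look for both kinds of decline in the raw oxygen readings, and add a 30 mL flask next time. It should slow earlier and plateau lower.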